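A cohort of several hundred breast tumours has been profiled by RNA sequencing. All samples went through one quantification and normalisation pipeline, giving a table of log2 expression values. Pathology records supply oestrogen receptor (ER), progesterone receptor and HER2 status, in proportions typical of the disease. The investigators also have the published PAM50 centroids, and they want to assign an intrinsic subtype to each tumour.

The usual approach subtracts each gene's median in a random, 60% ER-positive subset, then picks the centroid with the highest Spearman correlation. Its flaw is that another draw changes about one call in twenty, even with hundreds of tumours in the subset.

To see why, write the log2 expression of gene g in a tumour of subtype k as

x(g) = baseline(g) + effect(g,k) + individual variation.

Centring should remove the baseline. Any error in the reference enters every tumour's profile and can reorder its genes. Because subtypes overlap, many tumours correlate almost equally with two centroids, so a slight reordering changes the winner.

A steadier reference should therefore use every tumour. However, the overall mean estimates baseline(g) + Σ p(k) × effect(g,k), where p(k) is the subtype's share of the cohort, so common subtypes dominate it. Replacing each share with 1/K, for K subtypes, removes that weighting. This requires labels, but provisional ones suffice, since a few borderline members barely move a group's mean. The procedure follows:

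1. Start with a large, uniformly normalised cohort with representative receptor status and all major subtypes.
2. Classify it using the usual median reference, built from at least 50–100 tumours.
3. Across the whole cohort, compute m(g,k), the mean log2 expression within each provisional subtype.
4. Set r(g) = [m(g,1) + … + m(g,K)] / K, excluding Normal-like if it is scarce or sometimes absent.
5. Subtract r(g) from the original log2 values and reclassify.
6. Repeat from about ten random subsets and measure pairwise agreement. Expect disagreement to fall to roughly 1%, and flag tumours that still switch or are nearly tied.

Since the baseline depends on processing, a saved reference transfers only to data quantified and normalised the same way. Nothing in this argument shows that the stable labels are biologically correct.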